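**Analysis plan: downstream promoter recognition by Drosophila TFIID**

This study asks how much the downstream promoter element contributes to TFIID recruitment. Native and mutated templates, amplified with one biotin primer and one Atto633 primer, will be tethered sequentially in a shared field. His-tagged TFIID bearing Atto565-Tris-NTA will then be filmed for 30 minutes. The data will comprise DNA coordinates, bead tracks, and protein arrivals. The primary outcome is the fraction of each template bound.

Only templates whose mapping dye has been physically removed will enter the primary analysis. A reported attraction between these two labels could generate arrivals precisely at DNA coordinates, which off-target correction cannot capture. With true bound fraction p and independent artifact fraction a, the measured fraction is p + (1 − p)a, drawing the two templates closer together. Photobleaching will not count as removal because its products remain on the DNA.

The Atto633 primer will contain an NdeI site about six bases from its 5′ end. We will verify a single cut that spares the full footprint and flanking DNA. Following brief mapping, the chamber will be digested with the lasers off and the stage stationary, washed, and reimaged before TFIID is injected. Coordinates will be corrected using the beads, and persistently fluorescent positions will be ineligible. Staining a spare digested chamber will verify DNA retention.

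Support for the interaction is limited to one dye pair on one surface. Cut and uncut mutant templates will therefore each receive labeled TFIID and, separately, free label. Equivalent behavior will waive the removal requirement.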